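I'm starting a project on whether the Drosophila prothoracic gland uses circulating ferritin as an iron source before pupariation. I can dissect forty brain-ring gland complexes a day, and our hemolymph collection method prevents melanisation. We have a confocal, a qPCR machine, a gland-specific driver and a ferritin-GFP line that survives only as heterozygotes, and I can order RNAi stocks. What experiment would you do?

Blackened hemolymph spoils many such cultures, but your collection method already handles that.

Think first about how much signal each delivered atom would bring. Whenever the label sits on a bulk transporter, a biologically large delivery can be optically tiny, and the modified transporter may not even be admitted.

Your heterozygotes will mix tagged and untagged subunits, probably leaving a few GFPs around as many as 4,500 iron atoms. For equal iron, that's roughly a thousand times dimmer than transferrin-GFP. Whether through this or through obstructed receptor binding, wild-type glands can show no ferritin-GFP, and you'd be tempted to dismiss a source that they may well use.

Let a hungry gland report the iron. Cross your driver to AGBE RNAi, which causes functional iron starvation while sparing vesicle trafficking. These glands glow red under ultraviolet light and have high Alas expression, and both signs subside when usable iron arrives. Culture the complexes in Schneider's medium for 24–48 hours with hemolymph from iron-supplemented or iron-chelated donors. Use medium alone as the baseline and fat body as the positive control, and rely on qPCR for partial rescues. Evi5-deficient glands, whose trafficking is impaired, should resist rescue.

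Finally, eliminate the rival suppliers. Try ferric ammonium citrate, and hemolymph from iron-fed transferrin-1 knockdown larvae whose fat bodies you've shown no longer rescue. You'll have indirect but useful support for ferritin if only iron-fed donors rescue, they still do so without transferrin, and free iron can't replace them.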